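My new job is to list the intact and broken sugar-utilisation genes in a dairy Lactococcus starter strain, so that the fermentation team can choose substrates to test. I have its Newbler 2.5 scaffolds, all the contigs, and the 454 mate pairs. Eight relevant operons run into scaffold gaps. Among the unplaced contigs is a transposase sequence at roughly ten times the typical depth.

My gene calls will depend on the exact junctions, so I need to fill these gaps properly before annotating. The deep contig probably represents about ten collapsed copies. Newbler contigs can overlap by hundreds of bases, and concatenating them could manufacture frameshifts. The repeat may also end in flanking DNA from just one copy. Requiring perfect overlaps would leave the other loci open, while retaining that tip could put a false stop codon into a healthy neighbouring gene.

1. I will compare 1,000 bases from each gap edge with all contigs by BLASTN on both strands. My working cutoffs are identity over 95% and an E-value under 1e-10, for the aligned portion only.
2. I will accept properly oriented matches leading into the gap despite a mismatching repeat tip. Nobody has fixed a safe tip length, so I will read the alignments and look for the tip at other gap edges.
3. I will search onward from each added contig until I reach the opposite flank, reusing repeats as needed.
4. I will align the path, delete the conflicting repeat tips, and let the unique flank supply those bases. Only then will I call a consensus, with each overlap included once. This is the step that protects my reading frames.
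5. Where the flanks also join directly, I will test the insertion first. A target-site duplication can make an interrupted gene seem whole, and mapping may not expose the error.
6. I will compare each fill with its mate-pair estimate. A shortfall of one repeat length suggests tandem copies.
7. I will remap the pairs, revisit joins below about fivefold depth if coverage is otherwise deep, and polish repeat interiors using pairs anchored in unique DNA.

Then I can annotate. Any gene still running into a gap goes on the list as unresolved, pending PCR.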